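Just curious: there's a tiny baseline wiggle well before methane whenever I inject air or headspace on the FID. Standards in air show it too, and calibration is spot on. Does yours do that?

I don't have an instrument of my own, but that wiggle is normal on an FID. It's almost certainly the air passing through and briefly disturbing the flame, or the pressure pulse if it appears right at injection. Either would show up in both your samples and your standards.

Since it's well clear of methane and your calibration is good, there's nothing to fix. Just keep the integration window starting after the baseline settles, so the software doesn't anchor the methane baseline on it.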